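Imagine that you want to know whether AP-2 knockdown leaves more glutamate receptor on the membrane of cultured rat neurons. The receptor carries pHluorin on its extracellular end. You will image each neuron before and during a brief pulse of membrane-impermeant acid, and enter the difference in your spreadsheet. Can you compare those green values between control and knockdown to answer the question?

Think about when green misleads us. A secreted nanobody in a living animal can follow its receptor indoors, so it marks earlier surface visits too. That is the probable, though unconfirmed, reason why AP-2 loss dims the worm DMA-1 reporter.

Now look at what goes into your spreadsheet. It is only the fluorescence that a short acid pulse can reach from outside. Any internal glow appears in both images and cancels. So yes, compare the groups as usual across independent cultures, and read a larger quenched signal as more surface receptor.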